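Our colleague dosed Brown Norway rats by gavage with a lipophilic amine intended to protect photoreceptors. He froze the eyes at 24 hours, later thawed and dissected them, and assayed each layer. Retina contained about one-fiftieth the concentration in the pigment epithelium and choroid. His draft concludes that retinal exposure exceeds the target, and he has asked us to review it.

Numbers like these can arise when drug-laden pigment sticks to thawed retina. Just 2% by mass would explain his entire signal.

He should repeat the collection, withdrawing aqueous and vitreous immediately after euthanasia, before removing the globes. Ninety minutes in room-temperature 10% neutral buffered formalin will then stiffen the layers so that they part with less carryover. Leaching appears modest in pigmented rats, but few drugs have been checked. He can test his by leaving each animal's other eye unfixed and comparing concentrations in the combined retina, pigment epithelium, choroid and sclera.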